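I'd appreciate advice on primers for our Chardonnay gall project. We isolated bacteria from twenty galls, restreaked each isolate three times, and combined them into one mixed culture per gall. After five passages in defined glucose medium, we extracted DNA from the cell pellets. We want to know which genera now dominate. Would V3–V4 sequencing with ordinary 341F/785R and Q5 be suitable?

Yes, go ahead. Chloroplast overwhelms these primers when DNA comes from plant tissue itself. That calls for a terminal chloroplast mismatch, preserved with a phosphorothioate bond or non-proofreading Taq, and a pilot because success varies by lab.

Your DNA comes from purified isolates grown in defined medium, so there are no grape organelles to suppress. A selective primer would only risk missing bacteria. Keep your ordinary primers and Q5, include the usual blank and mock community, and plan depth assuming that essentially all usable reads are bacterial.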